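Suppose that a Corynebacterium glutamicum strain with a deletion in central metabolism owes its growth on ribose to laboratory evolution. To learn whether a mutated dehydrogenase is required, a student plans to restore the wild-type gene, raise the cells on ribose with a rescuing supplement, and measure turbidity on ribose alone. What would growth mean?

Turbidity can come from the whole inoculum or from a few new mutants. In one glycerol-evolved E. coli Δeno background, preculture with the test substrate can make a necessary serA mutation look dispensable, probably because suppressors multiply beforehand. Check for this in Corynebacterium by splitting revertant and parent colonies between supplemented precultures containing either ribose or a substitute feeding the same side of the block. Plate known numbers of washed cells on ribose alone and on permissive medium, and sequence the entire restored gene from revertants growing on ribose alone. Adopt the substitute if early revertant colonies disappear, revertants remain viable and the parent grows well.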